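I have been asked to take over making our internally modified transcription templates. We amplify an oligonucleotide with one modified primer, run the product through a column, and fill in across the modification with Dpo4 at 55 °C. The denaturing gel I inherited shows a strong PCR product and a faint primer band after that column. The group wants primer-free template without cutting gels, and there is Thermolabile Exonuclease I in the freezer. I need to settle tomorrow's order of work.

That faint band decides the order. The exonuclease would work in the bypass buffer, but Dpo4 is still active at 37 °C and still has dNTPs. Primers that stayed apart at 55 °C can pair briefly on cooling and be extended into dimers. Exonuclease I cannot digest those duplexes, and I cannot assume it will reach the primers first.

So I will column-purify immediately after bypass to remove polymerases and dNTPs. Brief heating would not do, since Dpo4 is thermostable. I will bring the eluate to 1X ThermoPol, add 0.5 µl of exonuclease per 100 µl, and digest for 4 minutes at 37 °C. The tube then waits on ice until the block is ready for 1 minute at 80 °C. Last comes a column with two washes and elution in 10 mM Tris-HCl, pH 8.0.

The evidence for this precaution is only qualitative, so I will look for new short bands on native and denaturing gels before and after digestion. I can drop the extra column only when a PCR leaves no detectable primer.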